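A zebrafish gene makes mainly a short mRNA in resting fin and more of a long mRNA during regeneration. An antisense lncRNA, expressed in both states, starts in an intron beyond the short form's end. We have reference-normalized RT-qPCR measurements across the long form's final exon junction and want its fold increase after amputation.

Let L be the long mRNA's abundance. The antisense promoter may also drive a sense RNA, of abundance S, that splices an unannotated first exon onto the remaining exons. The final junction then measures L + S.

If L rises f-fold while S holds steady, the apparent change is (fL + S)/(L + S), which approaches 1 as S dominates.

Sequence upstream of that promoter is absent from the internal RNA. Put the forward primer there, crossing a splice junction the short form lacks, and you recover fL/L = f. The precedent is mouse cardiac Trdn, so check fin by 5′ RACE.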